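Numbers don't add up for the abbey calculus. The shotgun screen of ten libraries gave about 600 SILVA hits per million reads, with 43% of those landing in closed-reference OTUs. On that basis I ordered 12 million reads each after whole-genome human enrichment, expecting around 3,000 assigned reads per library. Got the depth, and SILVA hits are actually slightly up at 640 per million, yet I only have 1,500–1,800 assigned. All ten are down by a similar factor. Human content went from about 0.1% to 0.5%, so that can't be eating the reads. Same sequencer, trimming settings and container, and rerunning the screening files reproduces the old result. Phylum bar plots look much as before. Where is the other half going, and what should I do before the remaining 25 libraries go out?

The missing half is dropping out at OTU assignment. You have about 7,700 SILVA hits per library, but only 20 to 23% now get assigned, against 43% before. Whole-genome human capture can roughly halve that rate in calculus even when SILVA hits hold steady and human content stays under 1%, so the shotgun screen overpredicts. The cause isn't settled, but you can check a few things:

- The baits may have enriched host rRNA, or the extra PCR added artifacts, which hit SILVA but get no bacterial OTU. Classify the unassigned hits against full SILVA, and look for host matches, low complexity and chimeras.
- If the rejects look bacterial, compare assignment by read length before and after capture, and try a classifier that allows genus or family calls.
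- Duplication can rise steeply after capture, and would add to the loss if you deduplicate between those two counts. Check the logs, because deeper sequencing won't rescue an exhausted library.

For the remaining 25, I'd sequence unenriched aliquots for the microbiome, where 12 million reads should give about 3,000 assignments, and reserve capture for the human work. If you must use captured libraries, estimate assigned reads as captured SILVA hits × shotgun assignment rate × the ratio of captured to shotgun rates, which is about 0.5 for your ten. That means budgeting 20 to 24 million each, after subsampling your current data to confirm that unique assignments are still rising steadily.

Your existing ten are probably fine for phylum-level work, since broad proportions tend to survive the loss. Compare the pairs at equal assigned depth, and validate finer ranks, diversity and function separately before pooling captured and shotgun data. You can also get more from them by profiling all nonhuman reads with Kraken2 or MALT.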